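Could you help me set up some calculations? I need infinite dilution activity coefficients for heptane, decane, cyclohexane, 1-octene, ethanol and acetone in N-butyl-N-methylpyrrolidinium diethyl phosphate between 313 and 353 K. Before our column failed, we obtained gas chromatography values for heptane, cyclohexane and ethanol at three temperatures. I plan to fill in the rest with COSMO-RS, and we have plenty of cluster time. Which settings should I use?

Your measured values come from retention, which reflects how each solute interacts with the liquid. COSMO-RS approximates those interactions, which is probably why better quantum chemistry does not reliably improve its predictions.

Start your hydrocarbons at the cheapest level, BP-SVP-AM1. In diethyl phosphates it tends to come closest, although it runs low. BP-TZVP runs lower still, and BP-TZVPD-FINE can put alkanes about tenfold too high. For ethanol and acetone, start with FINE, which suits alcohols, ketones and ethers.

Results are mixed between laboratories, so check this against your column data.

1. Run all three levels, generating solutes and ions to match each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
2. If the ions are separate components, halve γ∞ unless the software already has.
3. For each family, calculate the mean and root mean square of ln(predicted/measured), and keep the level with the smallest root mean square.
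4. Check the temperature slopes separately.

Report measurements where you have them. Allow roughly a factor of two on the predictions, and mark octene and acetone as belonging to unchecked families.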